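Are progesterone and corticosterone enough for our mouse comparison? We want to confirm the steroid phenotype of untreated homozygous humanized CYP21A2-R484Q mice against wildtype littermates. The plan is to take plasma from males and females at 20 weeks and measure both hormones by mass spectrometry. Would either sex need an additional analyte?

Those two are enough. The sex-specific difficulty in this model arises in urine, where tetrahydrocorticosterone can be undetectable even in normal males and a hydroxylated progesterone metabolite makes the better marker. You are sampling plasma, and at 20 weeks plasma progesterone and corticosterone distinguish the genotypes in both sexes.

Expect higher progesterone in mutants, because it accumulates behind the impaired enzyme, and lower corticosterone. Keep handling and sampling time consistent, compare each mutant group with wildtypes of its own sex, and go ahead with your two-hormone panel.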